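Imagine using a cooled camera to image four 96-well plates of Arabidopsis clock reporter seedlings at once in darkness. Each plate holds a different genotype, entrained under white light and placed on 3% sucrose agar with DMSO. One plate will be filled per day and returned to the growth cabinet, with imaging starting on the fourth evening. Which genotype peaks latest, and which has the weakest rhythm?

Each plate experiences n extra light/dark cycles before imaging, here 3, 2, 1 and 0. These cycles progressively weaken the seedlings' rhythms and delay them, whatever the detector. Over this range,

observed phase difference ≈ genetic difference + (difference in n) × 1 hour.

Equal n removes the second term, and n = 0 also avoids the added weakening. Weak rhythms fail fitting more often, so retain failures by scoring their relative amplitude error as 1:

mean error = (sum of fitted errors + failures) / all seedlings.

Therefore, fill all four plates with six-day-old seedlings in one afternoon and image from that dusk.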